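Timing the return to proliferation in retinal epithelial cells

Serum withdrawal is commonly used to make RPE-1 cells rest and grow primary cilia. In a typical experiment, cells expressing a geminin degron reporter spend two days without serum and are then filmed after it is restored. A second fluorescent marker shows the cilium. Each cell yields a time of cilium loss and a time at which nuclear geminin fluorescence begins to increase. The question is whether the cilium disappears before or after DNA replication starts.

Comparing those two times directly could reverse the order of events. The geminin signal reports APC/C-Cdh1 inactivation. Although this roughly matches the start of replication in cycling cells, MCF10A breast epithelial cells recovering from starvation take about another hour to incorporate detectable EdU. A cilium lost in such a gap would wrongly be assigned to S phase. Support for that figure is confined to one line, so measure the gap in RPE-1 itself.

Film refed and continuously growing cultures together. When many cells are entering S phase, give EdU for 10–15 minutes, fix immediately, and match nuclei to their traces. Keeping the same onset detector, sort cells by time since onset into 20–30 minute bins, each holding more than 50 cells. The delay is the point from which median EdU remains above the reporter-low G1 level. Confirm that it repeats between experiments and is close to zero in the growing culture.

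Add this delay to first-cycle onsets in refed cells before comparing them with cilium loss. Because it is a population estimate, closely spaced events in one cell remain unresolved.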